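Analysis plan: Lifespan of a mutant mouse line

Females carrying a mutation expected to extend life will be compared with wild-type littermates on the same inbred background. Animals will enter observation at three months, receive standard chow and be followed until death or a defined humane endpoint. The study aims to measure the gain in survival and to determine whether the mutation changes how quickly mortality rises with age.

The primary analysis will use Kaplan–Meier curves and a Cox hazard ratio, which will not be interpreted as an aging rate.

A significant Gompertz slope difference will not suffice either. In genetically diverse female mice, the slope and baseline effects of rapamycin or caloric restriction can disagree between cohorts maintained differently, even when overall benefits match. This has not been established for inbred mutants, so repeatability will be tested.

We will fit h(t) = a × exp(bt) from three months. As precautions, we will inspect binned log hazards against the fitted lines, refit with entry after 10% of deaths, and separately censor at 90% mortality. Misfit or a changed slope interpretation will mean reporting curves and age-specific hazard ratios. Otherwise, both parameters will be given with intervals.

An independently bred cohort will enter at the same age. Genotype-by-cohort interactions, with intervals, will compare the effects on b and ln a. The first report will address survival, and classification will be reserved for a split that repeats, under the husbandry in which it repeats.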